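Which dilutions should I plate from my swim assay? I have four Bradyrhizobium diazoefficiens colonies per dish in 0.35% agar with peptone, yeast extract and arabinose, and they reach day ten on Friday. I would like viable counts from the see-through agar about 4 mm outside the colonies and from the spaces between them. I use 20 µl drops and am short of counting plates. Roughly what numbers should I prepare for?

The usual estimate puts the visible edge at 10⁷–10⁸ cells/ml and assumes a steep exponential decline to about 10⁵, which can be 100-fold too low. Hazy agar hides cells, and some apparently swim ahead of the front. Prepare for roughly 10⁷ CFU/ml at 4 mm and 10⁸ between colonies. Disperse 100 µl of agar in 900 µl of diluent and plate total dilutions of 10⁻² to 10⁻⁶. Expect around 20 colonies per drop at 10⁻⁴ and 10⁻⁵, respectively. These figures reflect one strain, so run a pilot before trimming the range.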